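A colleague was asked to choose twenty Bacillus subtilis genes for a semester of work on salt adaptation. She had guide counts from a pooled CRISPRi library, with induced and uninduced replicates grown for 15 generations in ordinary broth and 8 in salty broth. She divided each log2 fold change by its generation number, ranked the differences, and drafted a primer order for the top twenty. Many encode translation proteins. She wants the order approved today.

Hold the order. Guides that bottom out in both broths look costlier per generation in the shorter screen, which could explain the translation genes. Plot long-screen against short-screen fold changes. Unless they follow a line of slope 15/8, estimate strain doublings as n = m + log2((x + 0.5)/b), where m is generations and x and b are induced and mean uninduced counts per million. Align all induced samples by cyclic LOESS, rebuild counts as b × 2^(aligned n − m), and restore read totals. Choose genes from the salt interaction, coding induction as yes/no if the replotted slope is near one.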